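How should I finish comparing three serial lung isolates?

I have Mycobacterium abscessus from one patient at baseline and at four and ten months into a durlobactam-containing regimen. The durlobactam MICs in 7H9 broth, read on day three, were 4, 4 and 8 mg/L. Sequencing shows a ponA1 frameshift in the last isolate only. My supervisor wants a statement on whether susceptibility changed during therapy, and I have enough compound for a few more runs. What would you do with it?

I would use it for agar dilution, since your last isolate may well be resistant. Laboratory strains without functional PonA1, a penicillin-binding protein, can have durlobactam MICs more than sixteen times their parent's on agar while staying within one doubling in broth. One doubling is ordinary assay variation, so repeating the broth test will not settle this.

1. Pour Middlebrook 7H10 agar into 48-well plates, with twofold durlobactam dilutions from about 1 to at least 128 mg/L and drug-free wells.
2. Bring all three isolates and a susceptible reference to an OD600 of 0.05. Spot 15 µL per well in the same run. Include the four-month isolate, because resistance can occur with ponA1 intact.
3. Incubate for five days. A reasonable temperature is 37 °C, but validate it and your endpoint locally. Decide how to score haze and stray colonies before looking.
4. Check that the drug-free wells grew, then record the lowest concentration preventing visible growth. The type strain should come out near 8 mg/L.
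5. Divide each later agar MIC by the baseline agar MIC. If growth persists at your top concentration, give the ratio as a lower bound.
6. Repeat from independent cultures. A reproducible rise of at least fourfold counts as reduced susceptibility, though this is a working threshold and not a clinical breakpoint.
7. Use your sequences to confirm that any shifted isolate is related to the baseline strain.

For now, tell your supervisor: "Broth testing cannot exclude resistance. The latest isolate has a ponA1 frameshift, and PonA1 loss causes high-level resistance on agar in laboratory strains."

The evidence is limited to one strain background, and the reason for the discrepancy is unknown. Medium and reading time may contribute. Your own paired results will show whether it applies here, but they will not predict the response to β-lactam combinations or the patient's outcome.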